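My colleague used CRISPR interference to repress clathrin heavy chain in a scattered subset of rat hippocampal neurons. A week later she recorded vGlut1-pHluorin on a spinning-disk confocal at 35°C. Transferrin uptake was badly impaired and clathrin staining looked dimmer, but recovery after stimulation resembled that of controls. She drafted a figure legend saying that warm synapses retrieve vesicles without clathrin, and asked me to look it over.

The legend goes beyond the data, because the two assays need different amounts of clathrin. With roughly a quarter remaining, transferrin uptake is mostly gone while retrieval barely changes. Near an eighth, retrieval can slow severalfold, and warmth does not protect it. Her dim cells could easily lie above that drop.

She should first quantify the staining, dividing background-subtracted somatic signal in repressed cells by that in untransfected neighbors. She should then use longer repression or stronger guides to reach at least 90% loss, measuring uptake and retrieval daily from about 70% onward. Each trace should be scaled as (F − baseline)/(peak − baseline), with its initial decay reported in percent per second.

The deciding figure plots both assays against residual clathrin. Any block should reverse with wild-type clathrin, leave other endocytic proteins unchanged, and show lingering fluorescence that external acid quenches. If no block appears, the legend should state the depletion tolerated. Published findings are mixed, so she needs to check these approximate thresholds in her own cultures.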